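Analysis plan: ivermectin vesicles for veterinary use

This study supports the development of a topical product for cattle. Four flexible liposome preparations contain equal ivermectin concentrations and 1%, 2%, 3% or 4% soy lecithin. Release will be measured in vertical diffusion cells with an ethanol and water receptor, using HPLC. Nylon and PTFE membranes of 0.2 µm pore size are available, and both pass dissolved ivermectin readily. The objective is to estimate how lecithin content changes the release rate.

All four preparations will be measured on both membranes, and the lecithin effect will be estimated only after rate, lag and retention have been compared. Liposomes may associate with a membrane more as their lipid content rises, which could distort or reverse the trend being sought. Solution runs cannot detect this. A large solution-to-liposome rate ratio will not count toward acceptance, since interference enlarges it.

Design. Each pairing will have six replicates, and the 4% preparation will be retained in any reduced design. Ivermectin at the same concentration in the preparations' solvent will serve as the control. Membranes will be presoaked in receptor medium, with wetting confirmed, and sampling will continue for eight hours.

Rate and lag. Cumulative release will be computed as Q = (CV + vS)/A, where C denotes the present concentration, V the receptor volume, v the aliquot volume, S the summed preceding concentrations and A the diffusion area. For each cell, the linear region will be fitted as Q = a + b√t. The rate is b and the lag is (−a/b)².

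Retention. Every membrane will be cut into pieces and sonicated in ethanol for 15 minutes. Recovered ivermectin will be expressed as a percentage of the dose.

Membrane comparison. Each donor's nylon-to-PTFE rate ratio will be reported with a 95% confidence interval, obtained from the difference in mean log rates. Variation with lecithin beyond replicate scatter, or a reversal of rank, will show that at least one membrane influences the result.

Decision. A membrane showing reduced rates together with extended lags and increased retention will be excluded. The final estimate will come from one with low retention and brief lags at every lecithin level. If neither qualifies, another material will be screened.

Limits. Receptor samples will be assayed for lipid, because vesicle passage or breakup could produce misleadingly high rates. Evidence from other drugs is sparse and provides no general thresholds. No conclusion will be drawn about permeation through cattle skin.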